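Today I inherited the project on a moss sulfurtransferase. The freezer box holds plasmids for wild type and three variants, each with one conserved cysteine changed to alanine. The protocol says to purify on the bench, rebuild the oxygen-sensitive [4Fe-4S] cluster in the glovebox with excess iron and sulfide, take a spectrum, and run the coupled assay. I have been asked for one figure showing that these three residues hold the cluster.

What catches my eye is that the first spectrum comes after the rebuild. By then, a site with two remaining cysteines may have filled up. I could get four overlapping traces and variants with something like two-thirds of normal activity, even if every residue is a real ligand. I would have skipped the stage where the damage is easiest to see.

So I need an earlier spectrum. I'll keep bench time the same for all preparations and scan each as it comes off the column. Dividing its A410/A280 by the wild type's A410/A280 will give me relative occupancy.

I also have nothing in that box that I can trust as a negative control. I'll clone all three doubles and the triple now, and check their folding by circular dichroism so that I don't mistake a collapsed protein for ligand loss. If the structural model shows a spare cysteine nearby, I'll change it alone and with the adjacent ligand. A steep further drop would hint that it can take over.

Then everything gets the same reconstitution, desalting and second scan at matched concentration. That includes the triple, which should tell me how much color comes from nonspecifically bound material.

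The coupled assay could flatten differences, so I'll vary enzyme and incubation time first. I'll start with equal protein, replicate enough to see a 30% reduction, and raise variant loading only if the pilot barely registers.

The figure needs spectra before rebuilding, spectra afterward, and all activities on one axis. I'll be persuaded by an early deficit in the singles and a decline through the doubles to the triple. I must book EPR and iron and sulfide measurements to establish cluster type.

The precedent for this tolerance is slim, and my singles may simply be dead, which the pilot will reveal. If they are active, I still can't say that they work in moss.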